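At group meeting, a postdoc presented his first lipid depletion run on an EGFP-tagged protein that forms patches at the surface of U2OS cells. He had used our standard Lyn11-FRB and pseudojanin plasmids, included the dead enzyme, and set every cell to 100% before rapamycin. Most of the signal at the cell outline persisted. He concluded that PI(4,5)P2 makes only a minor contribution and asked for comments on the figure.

A mostly persistent signal can be compatible with complete release. Score localization as L = 100 × M/(M + C), using mean membrane and cytosolic intensities. Even free EGFP scores above zero, so full release leaves 100 × L(EGFP)/L(baseline). With a hypothetical floor of 16, a baseline of 48 leaves a third, whereas a baseline of 20 leaves 80%.

This matters because Lyn11-FRB alone can depress the baseline, and neither his rescaling nor his dead enzyme would expose that. The effect's generality is unknown. I would ask him to compare raw L and patch appearance for the protein by itself, with anchor, and with everything, plus a free EGFP dish. Expression, DNA load and imaging time should match.

Before writing "minor," he should also deplete the lipid with no anchor present. He can express constitutively active 5-phosphatase IV for around 14 hours, with inactive-enzyme and protein-only controls, verifying separately that a PI(4,5)P2 probe detaches and a phosphatidylserine probe does not. Loss with only the active enzyme would support dependence through recruitment, assembly or an indirect route.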